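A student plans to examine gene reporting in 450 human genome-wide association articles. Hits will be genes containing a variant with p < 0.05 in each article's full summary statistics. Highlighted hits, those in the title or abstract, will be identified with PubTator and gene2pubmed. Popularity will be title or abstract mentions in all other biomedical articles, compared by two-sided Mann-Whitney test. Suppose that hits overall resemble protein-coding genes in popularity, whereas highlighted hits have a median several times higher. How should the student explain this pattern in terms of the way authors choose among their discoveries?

The tempting explanation is that association studies discover popular and obscure genes alike, and authors then select the familiar ones. That requires the hit lists to represent actual discoveries, so the threshold needs examining first.

Full summary statistics typically cover hundreds of thousands to millions of variants, about 5% of which pass p < 0.05 without any true association. A gene with 20 effectively independent variants has a 64% chance of qualifying by luck, and one with 50 has a 92% chance. A large share of the genome will therefore qualify in each article, and nearly every gene will qualify somewhere among 450. Real discoveries, usually tens to hundreds of loci per study, are swamped. Hits will resemble protein-coding genes in popularity because they are almost the same set.

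Authors, meanwhile, generally choose among loci passing p < 5 × 10⁻⁸. Those genes could already be well studied, because genes with strong effects on disease attract research and earlier associations generate follow-up papers. If they were several times more popular than average, authors choosing among them with no regard for familiarity would produce the entire pattern. A preference for familiar genes is also plausible, but this comparison cannot apportion the two effects, however small the Mann-Whitney p-value.

The student should therefore not explain the pattern as author choice. It shows only that highlighted genes are better studied than genes in general, and it does not establish that discovery is unbiased. Hits should be redefined at genome-wide significance, grouped into independent loci and assigned to genes by a fixed rule. Highlighted and unhighlighted hits can then be compared within each article, accounting for association strength and counting only mentions that predate publication. A gap that persists would support a preference for familiar genes, whereas its disappearance would place the skew in the discoveries themselves.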